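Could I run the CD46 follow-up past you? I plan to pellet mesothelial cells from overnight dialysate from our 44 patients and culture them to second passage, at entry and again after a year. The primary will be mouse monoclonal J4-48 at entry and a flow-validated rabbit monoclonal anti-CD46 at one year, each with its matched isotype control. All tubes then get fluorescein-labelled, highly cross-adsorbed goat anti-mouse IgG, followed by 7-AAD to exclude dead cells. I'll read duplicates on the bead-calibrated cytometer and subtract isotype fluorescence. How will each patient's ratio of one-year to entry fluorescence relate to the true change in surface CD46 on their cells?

Changing primaries raises the question of whether the two antibodies report CD46 on the same scale. Differences in epitope, affinity and secondary binding could plausibly shift the signal by twofold or so, enough to obscure a modest biological change. Beads would correct instrument drift but leave that difference intact.

There is a much larger effect in the detection step, though. Your one-year primary is rabbit IgG, and your secondary is anti-mouse IgG. Highly cross-adsorbed preparations are usually depleted of antibodies that recognise rabbit IgG, so residual binding is likely to be around a percent or less of the intended signal. The rabbit antibody can coat CD46 perfectly and remain almost invisible.

As a rough illustration, an entry sample might read 5,000 units against an isotype of 100, giving 4,900. At one year, unchanged CD46 might read 100 to 150 against the same background, giving a ratio between zero and 0.01. Even a true doubling would only bring that to about 0.02 at best, with the difference easily lost in background variation. The rabbit isotype will also be dark, so it won't flag the failure, and 7-AAD will show normal viability.

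The ratios will therefore cluster near zero, some slightly negative, with essentially no usable relation to the true change. It would look like near-total CD46 loss in all 44 patients. The best fix is to use J4-48 at both visits with the same secondary, ideally reserving enough of one lot. If you must switch, use an anti-rabbit secondary and calibrate the two complete staining methods against each other on cells spanning a range of CD46 levels. Alternatively, freeze entry cells and stain both time points together with one method, after matching their freezing and culture histories.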